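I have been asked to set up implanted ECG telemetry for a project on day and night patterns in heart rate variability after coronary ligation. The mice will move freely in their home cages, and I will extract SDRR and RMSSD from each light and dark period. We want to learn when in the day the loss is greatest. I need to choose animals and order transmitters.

Most people would implant a full C57BL/6 cohort straight away. But in restrained MerCreMer mice, that background barely loses variability after infarction, while 129/Sv hybrids drop roughly 60–80% below unoperated controls. Telemetry isn't an established way around this, and results are mixed across labs. I'll therefore start with enough infarcted and sham C57BL/6 mice to compare both indices on day 7, at matched times. If there is a clear fall, I'll implant the rest. If there is none despite confirmed infarcts, I'll pilot F1 hybrids with shams and plan on losing about half of those infarcted.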